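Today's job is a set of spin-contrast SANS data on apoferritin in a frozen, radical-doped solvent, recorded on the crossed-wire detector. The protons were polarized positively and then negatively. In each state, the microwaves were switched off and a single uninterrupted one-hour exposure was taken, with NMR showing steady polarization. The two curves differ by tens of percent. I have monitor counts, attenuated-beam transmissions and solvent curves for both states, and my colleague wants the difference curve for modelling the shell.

Polarization reversal on a wire detector reminds me of a trap in stroboscopic work. When short frames are repeated in step with the microwaves, the readout can imprint a tiny repeating pattern on the pixels. It looks like a transmission change in beam spots, runs along the wires to low Q, and remains after the cycle average is taken off. For signals of a few parts in ten thousand, that calls for a blank cycled and framed just like the sample.

Does any of that apply? Each of these states is one continuous exposure, so there is no frame sequence for a pattern to lock onto. The difference is also hundreds of times larger than such an effect. I have no reason to request a cycled blank or to map pixel phases.

The standard reduction is right. I will normalize each exposure to its monitor counts and its own measured transmission, which really does depend on polarization. After radial averaging, I will subtract the solvent at the matching polarization, take the difference between the states, and send it on with propagated errors.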